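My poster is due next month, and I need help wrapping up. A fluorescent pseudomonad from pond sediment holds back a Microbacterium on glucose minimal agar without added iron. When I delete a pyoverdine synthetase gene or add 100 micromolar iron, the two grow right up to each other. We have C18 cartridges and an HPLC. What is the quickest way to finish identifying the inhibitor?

Start by testing pyoverdine itself. Both your treatments could also eliminate a different inhibitor tied to its pathway, so neither identifies a molecule.

Load filtered supernatant onto C18, wash with water, elute with 70% acetonitrile, evaporate, and verify purity by HPLC. Challenge Microbacterium on the original agar at doses bracketing natural production, beside solvent-only and iron-saturated controls.

Also compare extracts from glucose and casamino acids cultures on one assay agar. Pyoverdine-rich but inactive extracts count against it acting alone.

Name pyoverdine only if activity follows it through purification and natural doses match your zone.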